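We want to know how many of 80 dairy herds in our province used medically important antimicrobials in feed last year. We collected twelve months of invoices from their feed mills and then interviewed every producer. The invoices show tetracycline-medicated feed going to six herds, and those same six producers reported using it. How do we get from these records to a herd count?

An invoice exists at a mill only when the mill makes the sale. A premix bought from a veterinarian leaves its record at the clinic, and the producer may omit it at interview, perhaps because a brief outbreak treatment is forgotten.

Let M be the herds supplied by mills and V those supplied only by veterinarians. With these two suppliers, the total is M + V. Invoices give M. Interviews, assuming mill purchases are remembered, give M + rV, where r is the fraction of clinic-only buyers who mention it.

Agreement therefore means only that rV = 0. Either nobody bought solely from a clinic, or nobody said so. Six is a minimum.

To find V, obtain prescriptions and sales records from every practice serving the 80 herds, including handwritten prescriptions and older ones still valid. Match each prescription to a mill delivery, a clinic sale or no purchase. Count each herd with a purchase or reported use once, listing unfilled prescriptions separately.

V can be about as large as M, but the evidence for that size is thin, so measure it instead of doubling six.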